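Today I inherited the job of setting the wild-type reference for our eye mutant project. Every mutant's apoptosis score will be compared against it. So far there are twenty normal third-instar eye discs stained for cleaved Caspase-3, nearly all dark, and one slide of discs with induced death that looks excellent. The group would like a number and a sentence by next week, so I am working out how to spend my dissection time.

The routine would be to add more discs, point to the good positive control and record a baseline near zero. But that control only tells me the antibody sees induced death. If it overlooks ordinary developmental death, more discs will just give me a more precise underestimate.

My time is better spent on anti-cleaved Dcp-1, which may pick up a band of dying progenitors immediately ahead of the furrow. I can't count on that band. The support is thin and results vary between labs without explanation, so I need to see what our stock does.

Both antibodies are rabbit, so I'll run siblings in parallel, trying Dcp-1 at 1:200 with phalloidin to show the furrow. I'll take stacks at fixed settings, make maximum projections and apply one threshold. My number will be the fraction of pixels that are positive in the eye field anterior to the furrow.

If there is signal, I'll test whether knocking down *reaper*, *hid* and *grim* together removes it. If both stains stay dark, my sentence will say that we detected little with either marker, leaving open whether cells die unseen.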